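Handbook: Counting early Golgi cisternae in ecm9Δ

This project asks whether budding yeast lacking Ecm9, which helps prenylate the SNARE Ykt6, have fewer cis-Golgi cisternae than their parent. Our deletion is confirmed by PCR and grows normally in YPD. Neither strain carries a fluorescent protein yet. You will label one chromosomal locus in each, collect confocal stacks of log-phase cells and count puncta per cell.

1. Choose a marker outside the mannosylation pathway before ordering primers. Start with Yol107w, which accepts C-terminal 3×EGFP in wild-type and ecm9Δ cells. Despite the mutant's healthy growth, the customary Anp1 or Mnn9 fusions may be unobtainable. Both enzymes are also depleted from its Golgi, so even a small tag could undercount cisternae. Vrg4 supplies their GDP-mannose and is no independent backup.
2. Transform both strains together, tagging SEC7 as a control. If only the candidate fails, and only in the mutant, suspect a genetic interaction and change markers. Rare colonies may carry suppressors or shortened tags.
3. Check colocalization with Anp1 in the parent, because Yol107w's cis specificity needs confirming.
4. Compare the marker with late-Golgi Sec7 in both strains, and measure total and punctate fluorescence. Dim labeling can masquerade as missing cisternae.
5. Restore ECM9 to confirm that any difference follows the deletion.

The evidence covers one deletion in one background, and tag lethality is only inferred. To test it, tag a heterozygous diploid and dissect tetrads.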